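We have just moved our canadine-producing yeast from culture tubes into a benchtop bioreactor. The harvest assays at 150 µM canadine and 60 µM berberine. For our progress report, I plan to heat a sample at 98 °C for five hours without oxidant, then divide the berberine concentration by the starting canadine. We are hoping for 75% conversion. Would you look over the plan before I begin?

Five hours will probably catch the reaction far from finished. Most canadine may be gone by then, but it appears to pass through intermediates that become berberine slowly. Heating for around 36 hours can yield several times more new product.

Set up capped triplicates with the same air volume for 0, 4, 12, 24, 36 and 48 hours, and calibrate berberine to 210 µM. Take your endpoint where berberine no longer climbs beyond replicate error across a long interval, extending the run if needed. Any canadine unaccounted for before then may still become product.

Change the calculation too. With berberine P in µM, report (P − 60)/150. Your formula would award 40% conversion to a sample that had never been heated.

Please don't commit to 75%. Net yields run from about a third to about 80%, and it is unclear whether the low end reflects the broth or unfinished heating. Your reactor needs its own time course, repeated whenever you change the aeration, medium, vessel or heating temperature.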